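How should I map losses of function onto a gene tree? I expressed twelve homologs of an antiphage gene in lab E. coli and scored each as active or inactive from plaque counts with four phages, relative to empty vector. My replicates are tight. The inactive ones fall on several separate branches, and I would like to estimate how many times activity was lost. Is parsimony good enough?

First recheck those labels by measuring phage replication in liquid across your panel. Homologs that reduce progeny can leave plaque counts consistently normal, creating false losses under any tree method. Infect growth-matched cultures in biological triplicate at 0.001 to 0.01 phage per cell. Harvest after hundredfold control amplification, before saturation, and titer cell-free samples on a defense-free strain. With equal inputs, protection is log10(control titer / homolog titer). Evidence favoring liquid comes from a single family, so count protection in either assay, and label the remainder "no defense detected."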